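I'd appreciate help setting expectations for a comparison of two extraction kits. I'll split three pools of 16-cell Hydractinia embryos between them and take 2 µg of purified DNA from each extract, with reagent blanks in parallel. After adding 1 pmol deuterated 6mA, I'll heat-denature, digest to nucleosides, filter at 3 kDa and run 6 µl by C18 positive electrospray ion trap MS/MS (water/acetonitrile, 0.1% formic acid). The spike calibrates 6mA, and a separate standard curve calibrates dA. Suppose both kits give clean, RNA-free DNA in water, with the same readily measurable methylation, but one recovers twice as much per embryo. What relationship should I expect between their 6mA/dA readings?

Taking 2 µg from each extract removes the yield difference before digestion. Each tube holds roughly 6 nmol of nucleotides, including about 2 nmol of dA in this AT-rich DNA. At an illustrative 0.01 to 0.1% methylation, that means 0.2 to 2 pmol of 6mA, well matched to the 1 pmol spike. Both digests also present the same load to the enzymes and filter.

The main concern is that dA has no internal standard, so suppression by other digest components could lower its signal and inflate 6mA/dA. However, salts elute early on C18 and the major nucleosides are normally resolved. To create a twofold kit difference, dA would have to respond half as well in one digest. With equal amounts of clean DNA in water and identical reagents, there is little to cause that.

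Saturation also deserves an estimate. Assuming a 50 to 100 µl digest, each injection carries roughly 120 to 240 pmol of dA against tens to hundreds of femtomoles of 6mA. That much dA could exceed the linear range of the spray or trap, which a dilution would reveal, but both kits would be biased equally. Any 6mA introduced with the enzymes would likewise be shared and would appear in the blanks.

The two kits should therefore give the same 6mA/dA within analytical scatter, a ratio of about 1:1 for each pool. The higher-yielding kit simply needs half as many embryos to supply the 2 µg.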